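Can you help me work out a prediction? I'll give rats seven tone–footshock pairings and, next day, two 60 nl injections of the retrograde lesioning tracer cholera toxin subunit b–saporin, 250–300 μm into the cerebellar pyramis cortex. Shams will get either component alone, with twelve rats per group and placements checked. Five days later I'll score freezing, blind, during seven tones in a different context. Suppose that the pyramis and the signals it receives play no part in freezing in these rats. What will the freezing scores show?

The conjugate kills neurones that take it up locally or through terminals in the pyramis, so under your assumption it could reduce freezing only by damaging something else that matters.

The periaqueductal grey is the obvious worry, but it influences the cerebellar cortex essentially through relays such as the inferior olive. The conjugate travels back to directly projecting cells and does not appreciably cross synapses, so it should not kill the midbrain neurones that drive freezing.

Afferent neurones that die will also lose their branches elsewhere, but those branches carry the same signals that you have assumed are irrelevant. Spread to the fastigial nucleus or other lobules could matter, although two shallow 60 nl injections are unlikely to deliver enough there to alter freezing or general movement, and your histology should reveal gross spread.

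I would expect all groups to freeze substantially to the tones, with the conjugate group similar to both sham groups. Freezing should be low before the first tone in the new context, high during the early tones, and perhaps decline somewhat across the seven presentations as extinction begins. The memory should comfortably survive the six days since training.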